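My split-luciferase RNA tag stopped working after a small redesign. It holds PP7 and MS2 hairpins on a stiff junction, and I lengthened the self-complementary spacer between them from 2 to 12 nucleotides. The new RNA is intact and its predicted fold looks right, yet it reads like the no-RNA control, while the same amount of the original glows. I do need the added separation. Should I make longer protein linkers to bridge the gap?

Try lengthening the RNA spacer further. Ten added nucleotides that pair with each other make only five base pairs, and at 33 degrees per pair they swing one hairpin about halfway around. Flexible protein linkers are unlikely to rescue that orientation. Roughly twenty added nucleotides should bring it back, leaving only the milder cost of distance. Build total spacers of 20, 22, 24 and 26 nucleotides and read them beside both existing tags at equal RNA amounts. The rule is little tested across scaffolds, so treat partial recovery as your check on it.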